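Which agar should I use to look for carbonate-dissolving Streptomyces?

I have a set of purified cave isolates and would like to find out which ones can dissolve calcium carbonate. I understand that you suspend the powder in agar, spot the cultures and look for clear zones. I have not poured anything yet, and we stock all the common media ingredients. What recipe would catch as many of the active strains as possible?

Most people would reach for a glucose medium, reasoning that sugar becomes acid and acid attacks carbonate. With cave Streptomyces, that choice may cost you most of your positives. Glucose can promote halos on dilute nutrient agar but suppress them on minimal agar, where leaving it out can reveal many more dissolvers.

For your main plates, use, per litre, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 2 g CaCO₃ and 10 g agar. Add no sugar. Pour a second batch that differs only in having 5 g/l glucose, to catch the occasional strain that needs it.

Put every isolate on both, keep uninoculated controls, and allow four weeks at 28°C. Note growth separately from clearing. Report each medium's positive rate, and treat the share that clears at least one as a minimum.

This advice rests on a small evidence base, so check it against your own plates. If more strains clear only without glucose than only with it, sugar is on balance hiding dissolvers in your collection.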